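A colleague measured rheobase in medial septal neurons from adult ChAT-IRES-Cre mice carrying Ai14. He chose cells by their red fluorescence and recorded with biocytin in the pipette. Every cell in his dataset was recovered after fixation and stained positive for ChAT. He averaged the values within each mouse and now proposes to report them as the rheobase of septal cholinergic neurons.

His interpretation is sound. Crosses mislead when past Cre expression marks unintended cells. That is a particular concern with basal forebrain Vgat crosses, which can label most cholinergic neurons and are better replaced by about 30 nl of Cre-dependent AAV in adults, four weeks before patching. ChAT crosses generally equal virus in specificity, though variation among labs and animals means you should stain with either approach. Here, every recorded neuron has already stained for ChAT, so its identity is established. He should report the averages as planned.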